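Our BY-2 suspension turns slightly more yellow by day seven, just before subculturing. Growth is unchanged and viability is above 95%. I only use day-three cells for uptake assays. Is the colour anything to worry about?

No, slight yellowing by day seven is normal for BY-2 as the culture reaches stationary phase and the medium runs down. With unchanged growth and viability above 95%, there is no reason to doubt your day-three cells, so keep your usual weekly subculture and carry on with the assays.

I would only look into it if the colour turned brown or grey, started appearing earlier each week, or came with slower growth. A photo of healthy day-three and day-seven flasks against white paper makes a handy reference.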